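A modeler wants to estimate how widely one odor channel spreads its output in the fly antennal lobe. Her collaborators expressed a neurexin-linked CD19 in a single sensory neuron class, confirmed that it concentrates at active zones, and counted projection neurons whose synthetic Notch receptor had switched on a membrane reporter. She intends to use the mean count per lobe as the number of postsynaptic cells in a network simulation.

Suppose P partners label with probability s, and N non-partners with background probability b plus ligand-induced excess f. The expected count is sP + (b + f)N. Staining does not measure f, and enriched neurexin ligands can have f above zero, probably through nonsynaptic contact.

To test f, count labeled uniglomerular neurons outside the donor glomerulus and subtract driverless counts. Reject ligands showing an excess, trying synaptobrevin and syndecan fusions instead. Results elsewhere are mixed, so check these too. Only then model the background-corrected count, treating it as a lower bound because s may fall below one.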